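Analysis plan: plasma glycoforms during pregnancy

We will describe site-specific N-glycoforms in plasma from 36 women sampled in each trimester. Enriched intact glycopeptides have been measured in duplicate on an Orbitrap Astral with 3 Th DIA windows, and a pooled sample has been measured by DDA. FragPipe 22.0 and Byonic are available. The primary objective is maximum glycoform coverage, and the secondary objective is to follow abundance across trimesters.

Coverage will come from searching DIA files directly in Byonic with MS1-derived precursors, two per scan, at 10 ppm precursor and 20 ppm fragment tolerance. Matches must pass a 1% false discovery rate in both duplicates.

We will not define coverage by FragPipe's default glyco-N-DIA library, because its export omits glycans lacking UniMod identifiers. This can remove almost half the identifications, and extra runs or glycans cannot restore them. We also exclude DIA-Umpire, expected to reach about a quarter of the direct depth, and MSFragger's DDA mode, expected to find almost nothing in DIA files.

Before abundance analysis, we will calculate library retention as unique peptide-glycan pairs exported divided by pairs identified, in total and by composition. If compositions disappear, we will try extending the builder's UniMod table. Because that repair is unproven, we will recalculate retention and confirm that restored glycans receive quantities. Otherwise, trimester comparisons will be labeled as covering a subset.

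Since Byonic's error control applies to peptides, principal findings will require manual review of Y ions and monoisotopic assignments.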